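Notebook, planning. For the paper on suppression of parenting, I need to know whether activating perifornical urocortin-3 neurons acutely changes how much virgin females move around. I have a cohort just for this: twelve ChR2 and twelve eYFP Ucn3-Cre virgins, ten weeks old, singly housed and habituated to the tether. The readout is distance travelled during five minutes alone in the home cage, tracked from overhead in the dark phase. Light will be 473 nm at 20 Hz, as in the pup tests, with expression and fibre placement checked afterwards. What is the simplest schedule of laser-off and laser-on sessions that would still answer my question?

The smallest schedule worth considering is one laser-off period followed by one laser-on period for every mouse. What bothers me about a fixed order is that mice settle after handling, so distance could fall in the second period without the neurons doing anything. But the eYFP females pass through the same sequence and will settle too. Comparing the change between groups removes that drift, so reversing the order for half the animals buys little.

Blue light could itself alter movement, particularly in the dark phase, through visible leakage or slight tissue heating. Again, the controls receive identical light through identical implants. Lingering effects of stimulation are plausible for peptide-releasing neurons, and they would contaminate any off period that came afterwards. That actually favours putting the baseline first. A final off period would tell me about recovery, which I am not asking about, and this dedicated cohort has no later pup tests to protect.

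A flat result needs more thought, because it is the one I would use to argue that reduced parenting is not a movement problem. I could get it if the mice were already motionless, but tether-habituated animals in their active phase, recently connected, should have room to move either more or less. I could also get it by failing to drive the cells. Using the pup-test stimulation settings and checking expression and placement afterwards covers that adequately. With twelve per group I could miss a subtle effect, so the confidence interval will define how much change I can exclude.

I will run one session per mouse: connect the tether, allow the same settling time for everyone, then record five minutes off and five minutes on, with ChR2 and eYFP animals interleaved through the dark phase. The answer is the between-group difference in on-minus-off distance, with its interval. I am confident that this is enough to test for an acute change in locomotion, and I do not need counterbalancing or repeat days.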